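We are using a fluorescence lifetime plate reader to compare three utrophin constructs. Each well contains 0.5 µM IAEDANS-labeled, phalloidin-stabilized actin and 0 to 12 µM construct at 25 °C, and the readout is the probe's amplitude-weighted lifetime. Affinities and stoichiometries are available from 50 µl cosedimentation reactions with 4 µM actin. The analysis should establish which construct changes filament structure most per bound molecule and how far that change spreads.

The largest avoidable error lies in the amount bound. Constants fitted at 4 µM actin are apparent values that may not describe wells with eightfold less, whichever instrument reads them. Overstating occupancy twofold would halve a construct's apparent effect per molecule and roughly halve its apparent reach. Replicate plates would repeat that bias, and accounting for depletion, though necessary, cannot repair constants that do not transfer.

1. We will cosediment all three constructs with 0.5 µM actin, using the plate's label, phalloidin, buffer and temperature. Reactions will be 400 µl so that they contain as much actin as before. No construct will stand in for another, since related proteins can respond differently to the dilution.

2. Binding points will span 0 to 12 µM. Using gel standards and actin-free blanks, we will determine v, the moles of construct per mole of pelleted actin. Only these values will enter later fits.

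3. We will draw the depletion-corrected predictions from 4 µM over the new data. Failure to transfer has little evidence behind it and no known mechanism, so we will assume no fixed correction. Extrapolation will be allowed in future for any construct and range where the two agree.

4. We will plot lifetime against v and fit τ(v) = τsat − (τsat − τ0)(1 − v)^n. Here τ0 belongs to bare actin, τsat to fully affected actin, and n approximates the protomers influenced by one molecule. We will call the change cooperative only if this fits clearly better than a line.

5. We will tabulate τsat − τ0 and n separately. Their product is the effect per molecule on sparsely decorated filaments, so either could explain a difference between constructs.

6. We will screen for bundles by turbidity and by FRET between separately labeled filaments, including 20 mM MgCl2 as a positive control. A negative FRET result alone will not exclude loose bundles.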